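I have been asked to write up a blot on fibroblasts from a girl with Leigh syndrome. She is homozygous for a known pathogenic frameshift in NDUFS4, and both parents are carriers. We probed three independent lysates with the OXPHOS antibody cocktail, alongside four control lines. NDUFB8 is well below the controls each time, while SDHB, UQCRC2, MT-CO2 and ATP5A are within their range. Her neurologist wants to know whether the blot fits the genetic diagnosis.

Is there any reason to distrust the normal bands? There would be if I suspected a mitoribosomal defect. Mitoribosomes supply subunits to complexes I, III, IV and V, and in such fibroblasts MT-CO2 can remain normal despite real complex IV deficiency. I would then need COX4 and enzyme activity before accepting that only complex I was involved.

Her variant, however, is in NDUFS4, which encodes a subunit of complex I itself. Losing it disrupts assembly of that complex and gives me no reason to suspect the translation machinery. Low NDUFB8 with the other four markers preserved is what her genotype predicts, so the ordinary reading holds and this question needs no additional blot.

I will confirm that the exposures are unsaturated, normalize each band to total protein, and divide her values by the control mean. I will show all three lysates against the control range. My summary will read: "NDUFB8 is reproducibly reduced and the other markers are preserved, consistent with isolated complex I deficiency due to NDUFS4 loss."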